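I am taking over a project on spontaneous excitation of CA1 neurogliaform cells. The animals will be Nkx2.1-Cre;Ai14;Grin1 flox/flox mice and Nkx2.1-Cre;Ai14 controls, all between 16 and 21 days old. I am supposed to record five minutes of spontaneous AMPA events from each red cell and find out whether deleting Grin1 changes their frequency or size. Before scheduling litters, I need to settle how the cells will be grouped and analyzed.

Most people would start by putting every red mutant cell into one knockout group and comparing it with the red control cells. That is sound as long as the label reliably marks cells without NMDA current.

I know where it breaks down. With Htr3A-Cre, about half of labeled CA1 neurogliaform cells keep NMDA/AMPA ratios above 1, and those cells have less frequent spontaneous events than the ones below 1. That cross calls for a ratio in every cell and about twice as many recordings.

My mice carry Nkx2.1-Cre, however. It targets neurogliaform cells from the medial ganglionic eminence, and they lose nearly all synaptic NMDA current by days 16–21, exactly the ages I will use. Sorting each cell would lengthen the recordings without giving me a useful second group.

I will record at −70 mV with inhibition blocked, apply identical detection settings to both genotypes, and spread the cells across several animals. I will schedule the usual number of litters and pool the labeled cells within each genotype.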